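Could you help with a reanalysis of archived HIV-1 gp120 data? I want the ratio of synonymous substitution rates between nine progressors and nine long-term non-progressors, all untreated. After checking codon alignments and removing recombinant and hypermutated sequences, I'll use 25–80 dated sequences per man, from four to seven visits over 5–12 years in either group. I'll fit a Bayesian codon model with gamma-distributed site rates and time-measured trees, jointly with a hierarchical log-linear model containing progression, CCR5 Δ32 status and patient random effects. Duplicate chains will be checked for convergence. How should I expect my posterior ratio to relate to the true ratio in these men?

Let's ask what sets each man's rate. It comes from synonymous changes accumulating between dated visits, so to distort the ratio we need an error that acts differently in the two groups.

Uneven sampling is the first candidate. A man with 25 sequences over five years tells us less than one with 80 over twelve, and short windows can inflate rates by counting transient mutations. To create a group difference, though, we would need one group followed much more briefly, or too little temporal signal to overcome the prior. Here both groups span 5–12 years with at least four visits. At very roughly half a percent to one percent divergence per year, gp120 accumulates ample change, including synonymous change, without serious saturation. The dated trees account for the sampling times, and the hierarchy gives less weight to poorly determined rates. We therefore mainly get unequal precision.

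Next, could selection leak into the synonymous estimate? Gamma site rates scale both kinds of change together, which only approximates the patchy selection on gp120. But the codon model still separates the two classes, and much of the remaining error should be shared between groups and cancel in the ratio. Provided we let dN/dS vary among men and compare the synonymous component, this should be small beside patient-to-patient variation.

So we should expect the posterior ratio to lie near the true ratio, with no substantial systematic bias and a credible interval likely to cover it. Patient random effects shrink individuals towards their own group's prediction, so they do not erase the group difference, although a tight prior on the progression coefficient would pull it towards one. If the between-patient standard deviation in log rate is roughly 0.3–0.5, the 95% interval will extend roughly 1.3- to 1.6-fold either way. We read the exponentiated coefficient as the ratio adjusted for CCR5 Δ32 status.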